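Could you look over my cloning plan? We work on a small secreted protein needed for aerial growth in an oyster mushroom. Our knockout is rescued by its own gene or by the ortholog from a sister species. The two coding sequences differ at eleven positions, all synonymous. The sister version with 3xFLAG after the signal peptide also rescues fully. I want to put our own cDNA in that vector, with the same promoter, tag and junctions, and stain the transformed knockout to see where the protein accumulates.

Go ahead with that single construct.

Borrowing a tag design from an ortholog is risky when the two proteins differ in amino acid sequence. They may perform the same job yet differ in surface charge, processing or the packing of their ends, so that a tag harmless to one abolishes the activity of the other. That situation calls for piloting several designs and holding the tagged ortholog in reserve for imaging.

Your eleven differences are all synonymous, however. With the tag and junctions unchanged, your construct encodes exactly the fusion protein that already rescues this knockout. There is no difference between the proteins that could alter their response to the tag, and you have no need for alternative designs.

Sequence the plasmid, transform the knockout and pick your usual number of independent lines. Expression can vary with integration site and codon use, so confirm aerial growth and a band of the expected size as you normally would. Then stain the rescued lines, using the untagged complement to judge antibody background.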